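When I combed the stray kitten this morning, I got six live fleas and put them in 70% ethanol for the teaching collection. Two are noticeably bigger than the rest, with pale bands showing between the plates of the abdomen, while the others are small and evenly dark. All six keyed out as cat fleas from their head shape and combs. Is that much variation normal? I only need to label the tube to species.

Yes, that's normal. The two big ones are almost certainly fed females. Female cat fleas are larger than males anyway, and as the abdomen swells with blood and eggs, the plates separate and expose the pale membrane between them. The small dark ones are probably males or young females that haven't yet expanded.

Label the tube Ctenocephalides felis, adding the host, date, place, collector and 70% ethanol. Write it in pencil on a slip of card inside the tube, since alcohol lifts most inks, and keep all six together, as they show the range nicely for teaching.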